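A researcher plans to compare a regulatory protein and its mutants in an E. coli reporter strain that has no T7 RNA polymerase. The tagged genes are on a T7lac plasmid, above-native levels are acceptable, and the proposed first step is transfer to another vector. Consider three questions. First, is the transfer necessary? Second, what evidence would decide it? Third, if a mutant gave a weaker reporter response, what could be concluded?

First, it is not necessarily needed. In E. coli U65, which also lacks T7 polymerase, modified pRSFDuet-1 makes above-native, IPTG-dependent RutR, though how widely this applies remains open.

Second, immunoblot cultures grown at 0, 3, 10, 100 and 1000 µM IPTG beside an empty vector, harvesting at equal density and normalizing to total protein. Keep the plasmid if the level suits, and otherwise subclone.

Third, the mutant could simply be scarcer, as some N-terminal RutR variants are in that system. Blot every mutant, and compare activities only at similar abundance.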